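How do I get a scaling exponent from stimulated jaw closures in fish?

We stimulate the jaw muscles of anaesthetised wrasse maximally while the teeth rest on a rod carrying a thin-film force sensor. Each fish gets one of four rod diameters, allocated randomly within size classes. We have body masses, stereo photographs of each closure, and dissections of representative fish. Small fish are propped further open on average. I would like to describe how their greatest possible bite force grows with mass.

A rod imposes a gape just as bite plates do, and full stimulation does not put the muscle at its best length. You need to convert readings to peaks, but a single force-angle curve can mislead. If the best angle differs with size, small fish propped wide open may be better placed than large ones, and your correction could have the wrong sign.

1. Reconstruct the joint axis, tooth contact and opening angle θ from the photographs. Divide force by the cosine between bite direction and sensor axis. Multiply by contact out-lever over tip out-lever, measured perpendicular to the joint axis, and calibrate out any effect of contact position on the sensor.

2. From each dissection, obtain muscle volume V and out-lever Lo. Rotate the jaw geometrically to calculate fibre length L, pennation φ and effective in-lever Li.

3. Write F(θ) = σ exp[−β(1 − L(θ)/Lopt)²] × (V/Lopt) × cos φ(θ) × Li(θ)/Lo. Here Lopt is optimal fibre length. Take peak stress σ and shape β from your fish or a near relative.

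4. Estimate the angle at which L = Lopt separately in every size class, using nonlinear least squares. This step matters most. Aim for eight or more fish within roughly 25% of each dissected specimen's mass, across several rods. Regress the estimates on mass before considering a shared value.

5. Divide each curve by its maximum to get f, and regress log(force/f) on log mass. The exponent changes by minus the slope of log f on log mass, so it rises if bigger fish were further below peak.

Look for reduced scatter, no remaining angle pattern in the residuals, and a trend that holds without poorly sampled classes. The model assumes negligible passive forces and size-independent σ and β. The evidence for a moving optimum comes from a single ant species, and fitting well is not independent confirmation, so test a few small and large fish across a full series of rods.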